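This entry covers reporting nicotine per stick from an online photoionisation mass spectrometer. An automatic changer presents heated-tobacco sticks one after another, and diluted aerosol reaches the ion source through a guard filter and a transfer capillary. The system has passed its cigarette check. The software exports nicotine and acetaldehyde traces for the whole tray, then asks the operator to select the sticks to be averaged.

Select the first sticks after inlet cleaning and filter replacement, while both compounds still peak together. End the selection before nicotine weakens or arrives late, provisionally after three or four sticks, and clean again before continuing. Avoid averaging a late plateau, because residue building up in the inlet can absorb nicotine before any detector sees it. A passed cigarette check does not cover this aerosol. The onset is poorly characterised across instruments, so run at least ten sticks, clean, and look for recovery. If timing and recovery stay stable throughout, no restriction is needed.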